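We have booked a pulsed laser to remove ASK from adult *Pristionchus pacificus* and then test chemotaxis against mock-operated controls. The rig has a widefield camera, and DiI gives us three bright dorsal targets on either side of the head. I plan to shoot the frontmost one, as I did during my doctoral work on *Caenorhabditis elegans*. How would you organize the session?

The frontmost target is the detail to reconsider, because in this species it is probably ADF. That neuron takes up DiI while ASI stays dark, leaving a familiar-looking trio whose likely order is ADF, ASK, ADL. Your usual aim would kill the wrong neuron.

Before the session, examine stained adults on a confocal. Find ADL by its axon, which skips the amphid commissure and forks dorsally and ventrally after entering the nerve ring from the side. Confirm that it is the only dorsal cell that also takes up DiO.

At the laser, use both dyes with filters that separate them. Locate the double-labeled dorsal cell, ignoring the more ventral ASJ, and ablate its immediate anterior neighbor on each side. Stain the mock controls identically.

Validate the targeting in reporter animals. The *Ppa-odr-3* cell in the row should disappear, while the anterior *Ppa-odr-7* cell should survive with its two cilia and bulbous base. Call the ablated cell putative ASK, since the name rests on anatomy, and let your assay determine its role.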